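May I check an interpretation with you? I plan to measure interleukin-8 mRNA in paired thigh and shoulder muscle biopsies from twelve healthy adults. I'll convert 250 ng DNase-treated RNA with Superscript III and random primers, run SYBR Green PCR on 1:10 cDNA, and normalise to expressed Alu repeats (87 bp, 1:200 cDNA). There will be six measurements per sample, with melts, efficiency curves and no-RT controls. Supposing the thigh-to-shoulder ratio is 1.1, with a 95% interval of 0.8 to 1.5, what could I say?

My first thought is genomic DNA, since Alu elements number about a million per genome and even a trace would amplify. But transcribed Alus are also abundant, you're treating with DNase, and the no-RT controls will show what remains. A gap of seven cycles at matched dilution would put it below roughly 1% of the signal, far too little to matter. Pooling Alus from many transcripts should also give a steady reference between two healthy muscles.

Interleukin-8 is scarce in resting muscle, so some scatter is expected. The six measurements reduce the technical part, and the interval should come from the twelve paired log ratios. It includes 1, with limits running from 20% lower to 50% higher in thigh.

So, with clean controls, you could say that you found no clear difference in interleukin-8 mRNA between thigh and shoulder in healthy adults. Your best estimate is 10% higher in thigh, modest differences remain possible, and an average twofold difference in either direction is not supported.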